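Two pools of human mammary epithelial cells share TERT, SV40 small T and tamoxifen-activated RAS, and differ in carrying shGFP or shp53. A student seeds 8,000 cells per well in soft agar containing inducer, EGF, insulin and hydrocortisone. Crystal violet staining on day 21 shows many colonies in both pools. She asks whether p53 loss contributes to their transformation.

Let N cells form colonies with probability c for controls and k for knockdowns. The expected difference is N(k − c). Continuous supplements can push c toward k despite intact p53, erasing that difference. Detecting dependence therefore requires lowering c selectively, which brief deprivation can do, possibly by engaging p53.

Accordingly, plate washed cells with RAS induced and no EGF, insulin or hydrocortisone anywhere in the well. Restore all three after three days and count on day 21. This duration is not a proven optimum, so check the separation against continuously fed wells.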